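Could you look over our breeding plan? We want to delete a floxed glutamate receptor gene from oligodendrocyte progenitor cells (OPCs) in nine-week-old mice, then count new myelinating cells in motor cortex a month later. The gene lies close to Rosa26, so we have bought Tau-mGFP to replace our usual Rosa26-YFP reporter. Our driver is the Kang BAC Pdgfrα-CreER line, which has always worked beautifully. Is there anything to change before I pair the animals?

Change the tracing driver. Although specific with Rosa26-YFP, Kang can spread Tau-mGFP labeling so widely that individual cells become unidentifiable, even after one tamoxifen dose. Cross your reporter to the less efficient Rivers Pdgfrα-CreERT2 line, which marks some OPCs plus their progeny, and separate the progenitors by PDGFRα staining. Evidence is limited, so first check for resolvable cells at days 7 and 30, alongside vehicle and Cre-negative controls. Because Rivers deletes in only about half of OPCs, confirm your phenotype in Kang mice without Tau-mGFP, giving EdU and counting EdU-positive, CC1-positive oligodendrocytes.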